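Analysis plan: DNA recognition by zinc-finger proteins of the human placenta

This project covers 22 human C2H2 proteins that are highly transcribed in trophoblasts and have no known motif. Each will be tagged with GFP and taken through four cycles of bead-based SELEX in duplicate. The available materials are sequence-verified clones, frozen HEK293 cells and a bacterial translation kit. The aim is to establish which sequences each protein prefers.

All 22 proteins will first be synthesized in wheat germ extract, which we will purchase. Our planning assumption is that around half will yield motifs, about three times the share expected from HEK293 lysate and five times that from the bacterial kit. Because these ratios are loosely established, a same-batch check will use matched constructs and known binders. The endpoint is reproducible motif enrichment. Fluorescence and blots will flag only absent expression, since intact, glowing protein often selects nothing. Despite being the native host, human cells will serve only as a fallback.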